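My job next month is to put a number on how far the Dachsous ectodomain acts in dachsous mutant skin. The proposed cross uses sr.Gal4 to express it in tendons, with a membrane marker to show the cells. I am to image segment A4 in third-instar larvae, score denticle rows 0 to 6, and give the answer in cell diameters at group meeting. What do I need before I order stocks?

I need fat mutants too, carrying the driver with and without the same transgene. Rows two cells from a tendon shift weakly even without Fat to bind, probably nonspecifically. With only dachsous larvae, I could mistake that for reach.

That makes four genotypes on matched backgrounds, with siblings where possible. I will start with five larvae each, accepting that I might miss a faint relay. The membrane marker will let me assign distances despite crooked rows. Row 3 sits between sources, so I cannot use it to settle anything.

Working blind, I will score each larva's rows as (anterior − posterior)/total denticles, keeping sideways ones in the total. Once I have confirmed that the control's adjacent rows do not clearly turn, I will try (change in dachsous) − (change in fat), with an interval across larvae. I am assuming similar, additive nonspecific effects there.

My answer will be one cell unless row 0 or 6 clearly beats the control while turning with row 1 or 5, respectively.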